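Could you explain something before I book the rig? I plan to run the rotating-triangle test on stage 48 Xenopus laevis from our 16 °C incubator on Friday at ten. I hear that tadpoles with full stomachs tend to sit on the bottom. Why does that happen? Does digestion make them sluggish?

Recently fed tadpoles do often move too little to score in this test, but that knowledge comes from working with them, and the cause is unproven. Fullness may reduce swimming. A single-moment score may also miss animals that swim in bouts. I wouldn't blame digestion outright, since fed tadpoles swim enough to measure when tracked continuously in small arenas.

You can proceed without the explanation, because a day's fast works. Keep it out of color-avoidance training, where hungry animals fail to learn and need food beforehand and throughout. For Friday, remove every group's food on Thursday at ten.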